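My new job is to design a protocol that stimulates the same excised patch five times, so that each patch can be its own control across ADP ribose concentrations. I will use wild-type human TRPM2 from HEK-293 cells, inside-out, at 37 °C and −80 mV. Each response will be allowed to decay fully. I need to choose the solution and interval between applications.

Waiting minutes in ordinary EGTA won't reset these channels. Agonist-free, Mg²⁺-free 10 mM CDTA can bring back part of the current, probably by freeing trapped Ca²⁺, but support is scant and I can't budget on any particular fraction. I'll pilot it on separate patches against EGTA and CDTA loaded to about 1 nM free Ca²⁺, all Mg²⁺-free and equally timed, before declaring a reset impossible. Even restored channels look much quicker to inactivate, so later responses can't stand in for first ones. I'll build the concentration comparison on fresh patches.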